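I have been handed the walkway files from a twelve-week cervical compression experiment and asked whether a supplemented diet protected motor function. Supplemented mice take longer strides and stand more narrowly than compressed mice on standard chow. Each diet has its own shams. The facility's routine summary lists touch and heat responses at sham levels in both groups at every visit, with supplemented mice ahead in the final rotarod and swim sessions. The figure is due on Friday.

Before plotting, I should consider whether these footprints could reflect anything besides motor ability. That becomes a problem when an intervention leaves one group more sensitive to pain. Those animals may guard, taking short steps with their feet apart, and can appear weaker even when they have more capacity. I would then have to base the ranking on swimming and endpoint rotarod.

Here, neither group became hypersensitive. The summary covers heat as well as touch, so I am not overlooking an early thermal change, and it spans the whole experiment. There is no sensitivity difference to distort the comparison, and the performance results point the same way as the walkway.

I will use gait as the motor measure, as requested. I will average valid runs within each mouse at each visit, then compare stride length and stance width in a repeated-measures model with diet, surgery and time. If the advantage holds relative to matched shams, I will report that the diet preserved motor function. No extra experiment is needed.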